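A wheat leaf, sealed in a bag with ice, is frozen and thawed, and its fluorescence is read to judge the variety's hardiness. Leaves picked in late winter predict survival better than freshly hardened ones, despite identical handling. Their photosynthetic membranes may need natural frosts before they reflect the whole plant.

Yeast offers a briefer example. The metabolic inhibitor azide slows particles inside growing cells much more when added directly than when the cells are first washed without sugar. Nobody knows why washing protects them. In both cases, a fixed challenge gives an answer that depends on what came before it.

Consider a worked case.

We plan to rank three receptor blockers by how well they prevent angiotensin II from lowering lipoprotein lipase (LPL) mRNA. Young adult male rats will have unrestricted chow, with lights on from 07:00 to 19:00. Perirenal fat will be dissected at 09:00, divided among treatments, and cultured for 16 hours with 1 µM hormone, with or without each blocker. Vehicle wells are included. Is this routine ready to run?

The plan standardises the culture but takes the donors' preceding hours for granted. Physiological states can outlast the conditions that set them, so every well may inherit the same insensitivity. Dissection time corresponds to the picking season or the wash, and the hormone to the freeze or the azide. If the hormone does little, the blockers have nothing to prevent, and a good one could be discarded.

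The analogies cannot identify the right hour. In this depot, suppression appears after collection six or twelve hours past lights-on, but not at lights-on or mid-dark, probably reflecting changes in the signalling enzyme phospholipase C β4. Feeding alone does not secure it, and 09:00 is an untested time close to an unresponsive one. Move dissection to 13:00, leave chow available until euthanasia, and confirm that hormone alone lowers LPL before ranking the blockers.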